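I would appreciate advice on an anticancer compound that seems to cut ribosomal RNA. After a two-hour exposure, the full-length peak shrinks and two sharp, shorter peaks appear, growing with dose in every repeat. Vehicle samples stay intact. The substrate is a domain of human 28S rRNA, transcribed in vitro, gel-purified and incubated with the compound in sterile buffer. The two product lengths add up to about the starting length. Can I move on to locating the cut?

The shape of rRNA degradation in cultured cells depends partly on their infection status, since Mycoplasma can turn a diffuse drug response into discrete bands. Your reaction contains a purified transcript and no cells to infect, so that concern does not apply.

Treat the two products as evidence of a preferred cleavage site and map it. Run primer extension on treated and vehicle RNA beside a sequencing ladder, looking for a stop that strengthens with dose. Then check that its position predicts both fragment lengths.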